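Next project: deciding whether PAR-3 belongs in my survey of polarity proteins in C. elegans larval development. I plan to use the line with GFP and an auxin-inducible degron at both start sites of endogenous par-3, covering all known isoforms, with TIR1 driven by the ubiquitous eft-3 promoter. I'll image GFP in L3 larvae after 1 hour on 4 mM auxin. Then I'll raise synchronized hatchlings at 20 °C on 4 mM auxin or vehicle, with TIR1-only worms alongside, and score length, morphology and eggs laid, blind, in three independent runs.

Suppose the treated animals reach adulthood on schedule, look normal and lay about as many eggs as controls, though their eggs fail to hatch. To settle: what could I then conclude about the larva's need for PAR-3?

I could conclude that larvae need little or no PAR-3 to grow, develop normal gross morphology and become egg-laying adults under these conditions.

A negative degron result makes me ask whether the construct can remove enough protein to matter. The dead eggs answer that. Maternal PAR-3 is essential for polarizing the zygote, so embryonic lethality is the expected loss-of-function phenotype. With eggs from the vehicle and TIR1-only controls hatching, neither the tag nor auxin alone explains it, and a construct unable to disable PAR-3 would have left viable embryos. The tags also cover all known isoforms, exposure runs from hatching onward, and the L3 images will show directly how far the protein falls in larval tissues.

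The claim applies to what I scored, since length, morphology and egg counts don't measure fine details of cell polarity. For the survey, I would record PAR-3 as dispensable for overall larval development on auxin depletion, cite the embryonic lethality as the functional control, and give priority to proteins with larval phenotypes.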